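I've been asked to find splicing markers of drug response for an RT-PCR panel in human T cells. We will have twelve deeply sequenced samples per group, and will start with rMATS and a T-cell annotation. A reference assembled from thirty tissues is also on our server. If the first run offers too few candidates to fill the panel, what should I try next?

Too little data would be the obvious explanation, but with twelve deep libraries per group I won't start there.

The easy move is to load the bigger reference. That would enlarge the set of hypotheses with things my cells don't make, while adding no observations. A test for changing counts never checks that its hypothesis describes a real object, so some invented objects can score well, probably by drawing on signal from real ones that they overlap.

For me, those would be events with one path taken from, say, a liver isoform. I should expect more hits, and a larger false share of unknown size. The shortage would appear solved, and I could spend panel slots on assays for a product that T cells never make. Still, a narrow annotation can miss real events, so refusing all the new hits would cost me markers too.

I'll try the broad reference, then, remembering that rMATS builds its templates from whatever is listed, and that tightening P won't remove every absent structure. I'll keep the alignments fixed and match the two outputs by coordinates, allowing for reversed path labels. Each new hit must have both paths supported separately, by T-cell long reads if available, or else by split reads at all its defining junctions in the pooled groups. EventPointer BAM, which works mainly from alignments, can give a second opinion. None of this is a proven filter, so each marker gets an individual RT-PCR confirmation of both products before it joins the panel.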